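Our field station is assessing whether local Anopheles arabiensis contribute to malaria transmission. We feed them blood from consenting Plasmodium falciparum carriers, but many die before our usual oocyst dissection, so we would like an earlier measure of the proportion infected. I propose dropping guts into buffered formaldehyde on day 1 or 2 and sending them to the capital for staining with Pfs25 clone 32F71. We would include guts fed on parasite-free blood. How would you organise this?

I would stain the guts at the station. Aldehyde fixation apparently leaves ookinetes invisible to 32F71, and there is no assurance that oocysts fare better. Your shipment could suggest that a competent vector is resistant, while the parasite-free controls would raise no alarm.

Begin with material known to contain parasites, such as ookinete-positive bloodmeals. Stain one portion fresh and another after your proposed fixation and storage. Evidence for this problem is sparse, and other Pfs25 clones may tolerate fixation, so test any alternative in the same way.

For prevalence, dissect at 56–62 hours. Incubate unfixed whole guts in titrated FITC-32F71 in plain PBS, initially for 30 minutes at room temperature. Wash, examine promptly within containment, and divide the number bearing round, green-rimmed oocysts by the number examined.

For day 1, dry homogenates onto coated slides and give them two minutes in ice-cold acetone before staining. These show bloodmeal development but cannot establish gut invasion.

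Dissect survivors on day 10 as a cross-check, allowing for some oocyst death in your mosquitoes.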